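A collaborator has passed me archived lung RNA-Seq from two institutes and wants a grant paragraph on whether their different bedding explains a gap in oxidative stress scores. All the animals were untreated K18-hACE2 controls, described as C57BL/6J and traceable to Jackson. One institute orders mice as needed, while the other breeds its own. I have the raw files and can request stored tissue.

Ordinarily I would compare sites and treat genetics as constant, but the shared label does not establish that. This line descends partly from SJL/J, which has functional Nnt. Purchased animals could all be carriers, while the home colony could be mostly deleted with exceptions.

So the paragraph waits until I have typed each mouse. Using a full-length transcript, I will search raw reads for exact 31-base matches to exon 2 and exon 9, checking that the latter is within the deletion and counting pairs once. Good support for both identifies a carrier. Exon 2 alone means homozygous deletion only if its count, times the exon 9/exon 2 ratio in similar carrier libraries, divided by two, is well over five. I will request tissue for PCR to resolve weak calls and zygosity.

Then I will tabulate genotype by institute. If it varies independently, I can adjust for it. If it tracks institute, I must write that bedding and background are confounded. I cannot blame Nnt either, because these data do not isolate its effect in healthy lungs. Testing bedding would take genotype-matched mice at one site.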